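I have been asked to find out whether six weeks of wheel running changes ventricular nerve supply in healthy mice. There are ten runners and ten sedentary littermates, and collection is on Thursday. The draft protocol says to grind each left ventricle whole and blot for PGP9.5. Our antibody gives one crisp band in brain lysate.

That crisp band cannot tell me which cells made the protein. Even in uninjured mouse ventricle, most PGP9.5 (UCHL1) comes from cardiomyocytes, so a homogenate cannot measure innervation. Their share, around three quarters, is tentative, and I don't know how running affects it.

I will fix a midventricular ring before grinding anything, then co-stain for PGP9.5, troponin T and, as independent confirmation, tyrosine hydroxylase. Each heart's score will be fiber area outside myocytes divided by myocardial area in matched fields. I'll record myocyte size too, since enlarged cells would dilute fiber density.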